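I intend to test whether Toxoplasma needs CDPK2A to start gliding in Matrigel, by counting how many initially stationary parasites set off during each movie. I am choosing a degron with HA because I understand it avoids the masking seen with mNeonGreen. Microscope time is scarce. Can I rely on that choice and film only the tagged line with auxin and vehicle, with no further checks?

Yes, HA is the right choice: with that degron, CDPK2A parasites glide at the parental level and auxin roughly halves the fraction moving. The mNeonGreen version, in at least one line, starts low and falls no further.

You still need to check your own clone, because HA-tagged parasites have growth defects without auxin and lines differ in construction. Confirm depletion by immunoblot. A low baseline with no response beyond the parent's would require an independent perturbation. Book enough time for parent and tagged line, each with both treatments, across at least three biological replicates.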